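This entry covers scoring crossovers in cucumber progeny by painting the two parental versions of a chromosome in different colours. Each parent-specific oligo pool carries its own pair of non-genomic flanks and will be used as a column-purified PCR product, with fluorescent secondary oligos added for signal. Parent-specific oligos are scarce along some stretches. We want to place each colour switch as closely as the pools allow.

1. Keep both probes double-stranded. With four secondaries, they paint cucumber chromosomes about as well as single-stranded probes do with two.
2. Order four secondaries per pool: both flank sequences and both reverse complements. This step matters most, because the two strands offer four binding sequences. One secondary per flank gives dimmer paint and less detail in sparse stretches, making switches harder to place.
3. Make them 33-mers, omitting the 2 nt of each 35-nt flank nearest the genomic segment. Label both ends, using TAMRA for one parent and FAM for the other so that the homologues can be told apart.
4. Premix at 10 μM. The complements anneal in solution, but not enough to cancel the gain.
5. Combine 10 μL deionized formamide, 2 μL 2× SSC, 1 μL probe, 1 μL secondary mix and 4 μL 50% dextran sulphate. Denature together to separate the strands, hybridize overnight at 37 °C and wash as usual.
6. Regions without probe oligos stay dark, so score each crossover on these eight-secondary slides as the interval between the last signal of one colour and the first of the other.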